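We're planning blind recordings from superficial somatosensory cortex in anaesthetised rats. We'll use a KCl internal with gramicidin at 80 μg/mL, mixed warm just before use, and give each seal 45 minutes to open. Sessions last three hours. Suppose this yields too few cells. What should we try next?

Look first at how long each unsuccessful attempt keeps you occupied. Wherever good attempts declare themselves early, a generous deadline mostly buys more time with bad ones.

In mouse cortex, your recipe brings usable patches to about 50 MΩ within 10 minutes of sealing. Those still above 100 MΩ then reportedly never come good, although that is one laboratory's experience and the reason is unknown. If rats are similar, each failure would waste 35 minutes, and you might blame the preparation when you had simply tried too few cells.

I would test a shorter wait. Log series resistance every 30–60 seconds from the gigaseal, including failures, and follow a few slow patches for the full 45 minutes. If those never become usable, change pipettes whenever resistance exceeds 100 MΩ at 10 minutes. If most patches miss that mark, remake the solution before granting more time.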